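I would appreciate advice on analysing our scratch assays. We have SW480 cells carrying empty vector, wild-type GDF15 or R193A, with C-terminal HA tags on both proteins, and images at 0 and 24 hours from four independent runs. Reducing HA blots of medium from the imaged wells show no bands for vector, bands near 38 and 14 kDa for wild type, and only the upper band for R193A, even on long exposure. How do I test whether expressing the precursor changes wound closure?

You can use the ordinary comparison of mutant with empty vector. That comparison becomes misleading when a mutant is assumed to stay intact in a host where nobody has examined the secreted protein. In Caco-2, for instance, R193A still produces a mature-sized band, possibly from a second convertase motif at residues 209–212, although that explanation is untested. A new host would warrant a search for backup sites and its own blot.

Your blots already cover medium from the very wells you imaged. The wild-type lane shows that you can detect mature protein, and the mutant lane shows that it is negligible, so proceed as follows.

1. Measure the open area in each image without knowing its group.
2. Calculate closure as initial area minus final area, divided by initial area.
3. Average replicate wells within each run.
4. Compare constructs with run as a blocking factor, and report differences with confidence intervals.

A reproducible difference between R193A and vector can reasonably be reported as an effect of precursor expression in SW480.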